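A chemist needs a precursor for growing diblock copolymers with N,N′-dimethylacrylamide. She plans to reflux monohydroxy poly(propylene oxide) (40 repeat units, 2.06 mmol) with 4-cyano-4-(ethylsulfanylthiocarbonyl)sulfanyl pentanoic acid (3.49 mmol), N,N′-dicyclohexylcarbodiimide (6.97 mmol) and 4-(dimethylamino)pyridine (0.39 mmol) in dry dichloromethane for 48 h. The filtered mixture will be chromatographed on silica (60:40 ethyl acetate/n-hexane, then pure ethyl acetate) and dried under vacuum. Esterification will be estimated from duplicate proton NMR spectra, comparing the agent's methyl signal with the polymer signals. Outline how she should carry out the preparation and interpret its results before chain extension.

Your quantities come to roughly 4.8 g of polymer, 0.92 g of agent, 1.44 g of DCC and 48 mg of DMAP. That gives 1.7 equivalents of acid per hydroxyl and two of DCC per acid. Residual water is unlikely to exhaust the DCC, since even 0.1% in the polymer is only about 0.3 mmol. The secondary hydroxyl reacts slowly enough for some acid to be lost as N-acylurea, but the excess, the DMAP and 48 hours should cover that. Reflux near 40 °C is mild for the trithiocarbonate.

The main risk is the spare 1.4 mmol of agent, roughly 0.38 g. Any that survives would inflate the methyl integral and grow homopolymer. About 27 mg of free acid would add five percentage points to the apparent esterification, so you need to remove around 95% of the excess. That is reasonable for this column, where small agent-derived species should largely wash through in the mixed eluent before ethyl acetate brings off the polymer. Substantial carryover is unlikely with sensible fraction cutting. Residual dicyclohexylurea could also overlap the methyl signal near 1.9 ppm, but cold filtration and chromatography should leave little.

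I would proceed as planned. Dry the polymer, add the DCC to the cooled mixture, and reflux under nitrogen away from strong light. Chill, filter and chromatograph, checking fractions against the free agent by TLC, then dry under vacuum. The theoretical yield is about 5.3 g of yellow oil.

Set the backbone signals at roughly 3.2 to 3.7 ppm to about 120 protons, allowing for the overlapping end groups. The agent's methyl singlet should then integrate to three at full esterification, and the ester methine near 5.1 ppm should approach one, confirming attachment. Agreement at roughly 90 to 100% means the precursor is ready for extension, using about 2,600 g/mol. Repurify only if the methyl integral clearly exceeds three times the methine integral.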